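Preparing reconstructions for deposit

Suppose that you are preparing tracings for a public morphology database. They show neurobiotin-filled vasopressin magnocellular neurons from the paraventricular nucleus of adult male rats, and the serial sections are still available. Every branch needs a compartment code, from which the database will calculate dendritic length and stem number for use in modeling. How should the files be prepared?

Assign codes only after classifying each process by its whole course. Well-filled cells of this kind send roughly two to four axon-like processes from the soma or proximal dendrites. Coding one as axon and the remainder as dendrite silently adds the others to every user's dendritic measurements.

Return to the slides and follow each process through adjacent sections at 100×. Distinguish four classes from ordinary dendrites. Main axons, of which there may be two, arc laterally past the fornix and turn ventromedially toward the pituitary. Collaterals branch from them. Additional axon-like processes arise separately and run far at constant diameter, branch extensively as thin strings of pearls, or contain vesicular glutamate transporter 2. Other short, finely beaded processes are ambiguous.

Count only origins traced without gaps, and mark any bridged connection as inferred. The additional processes have not been shown to be true axons, so preserve the name "axon-like" through custom codes or an accompanying annotation file. Deposit each cell with its fill extent and its origins and branch points per class, both including and excluding ambiguous processes.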